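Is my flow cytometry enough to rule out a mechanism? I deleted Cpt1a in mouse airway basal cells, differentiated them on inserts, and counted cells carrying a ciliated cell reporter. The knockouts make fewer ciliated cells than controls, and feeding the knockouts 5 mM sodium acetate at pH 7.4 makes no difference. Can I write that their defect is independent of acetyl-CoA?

You first need to give acetate to your control cells. At that concentration, acetate or citrate can stop airway differentiation even with the pH corrected. Feedback on fatty acid oxidation is one unproven explanation. Your knockouts could therefore regain acetyl-CoA and still fail to ciliate, and using a deletion instead of a drug does not exclude this.

Run both genotypes with and without acetate in at least three independent cultures, matching sodium. Using mean log reporter-positive fractions, estimate your maximum rescue as (supplemented control − untreated knockout)/(untreated control − untreated knockout). If that is near zero, the experiment is uninformative. Look for a dose the controls tolerate and repeat before assaying acetyl-CoA.

Also ask whether cutting cytosolic acetyl-CoA production mimics the knockout. Inhibit SLC25A1 and ATP citrate lyase separately in control cells from airlift, then count around day 10. Ciliation can fall, although results vary between labs, so verify both this and the acetate effect in your line. Trust unchanged counts only after confirming depletion, for example by histone acetylation, and trying knockdown or BMS-303141.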